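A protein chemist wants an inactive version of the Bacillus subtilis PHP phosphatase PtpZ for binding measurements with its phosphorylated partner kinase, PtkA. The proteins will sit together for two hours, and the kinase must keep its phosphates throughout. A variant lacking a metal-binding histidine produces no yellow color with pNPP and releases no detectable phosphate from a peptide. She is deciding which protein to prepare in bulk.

Each signal arises from turnover of one particular substrate over time. For simple first-order loss, the fraction remaining is exp(−kt), where t is time and k depends on enzyme amount and substrate. Negligible k for pNPP or peptide therefore does not fix k for PtkA, whose contacts might compensate for the missing histidine. How often this happens is unknown.

Measure the fraction directly: incubate with PtkA, immunoblot, and divide phosphotyrosine per total kinase by the no-enzyme value. Choose a variant, preferably the catalytic arginine-to-alanine mutant, that stays near one after two hours while wild type removes the signal.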